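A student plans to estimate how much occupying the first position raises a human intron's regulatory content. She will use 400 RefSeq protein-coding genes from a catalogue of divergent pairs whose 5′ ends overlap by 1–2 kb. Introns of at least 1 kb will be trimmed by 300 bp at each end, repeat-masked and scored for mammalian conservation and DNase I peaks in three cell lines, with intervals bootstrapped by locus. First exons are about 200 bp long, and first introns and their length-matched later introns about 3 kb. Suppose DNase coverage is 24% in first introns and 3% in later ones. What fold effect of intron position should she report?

DNase I peaks mark accessible chromatin, and active promoters are among their strongest sources. A peak is assigned to an intron by its coordinates alone, whichever gene it serves. Conservation scores likewise do not reveal which gene a sequence is conserved for.

In a divergent pair whose 5′ ends overlap, each gene starts inside the other, so we need to ask where the partner's promoter falls. Measured from one gene's start site, its first exon covers about 0–200 bp and its first intron about 200–3,200 bp. Trimming leaves the region from 500 to 2,900 bp. The partner's start site lies at 1,000–2,000 bp, so its core promoter and first exon sit inside the scored window. This applies to essentially every gene in the catalogue, while the later introns generally lie beyond the overlap.

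The effect is large enough to matter. As a rough estimate, an accessible promoter spanning 500 bp would cover 21% of the 2,400 bp window, which equals the whole gap between 24% and 3%. The partner's promoter and exon will also raise conservation, so agreement between the two measures offers no reassurance. Repeat masking and length matching leave these features in place, all three cell lines share the geometry, and bootstrapping only puts an interval around the confounded ratio.

She should therefore report no fold effect of intron position from these data. The eightfold ratio describes these overlapping loci, but it cannot separate being first from containing another gene's promoter. First introns may well be enriched, by an amount this sample cannot establish. To estimate it, she should repeat the comparison in genes whose introns are clear of other genes' exons and promoter regions. Masking the partner's promoter in the present set is a weaker remedy, because a generous mask would remove most of each window.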